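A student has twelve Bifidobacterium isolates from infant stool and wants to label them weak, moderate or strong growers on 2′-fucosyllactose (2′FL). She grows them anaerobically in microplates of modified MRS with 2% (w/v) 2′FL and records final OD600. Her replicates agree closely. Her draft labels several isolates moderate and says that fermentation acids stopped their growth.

Question 1: Why might her labels be wrong despite the close replicates?

Answer: Replicates show only that the yield at 2% is repeatable. Yield can be highest at a much lower concentration, and 2% may miss nearly half of it. This has been shown only under narrow conditions, so she cannot simply double her readings.

Question 2: What should she do before assigning labels?

Answer: She should grow the isolates and a known utilizer on 0.2, 0.4, 0.6, 0.8, 1, 1.5 and 2% 2′FL, with equal inocula, constant medium strength, and lactose and no-sugar controls. She follows biological triplicates for about 72 hours, finds each peak in blank-corrected final OD, and verifies it in another run. She then reports both ODs with their concentrations, any changed label, and the shortfall, which is 1 − (OD at 2% / peak OD).

Question 3: How can she examine her acid explanation?

Answer: A simple acid limit predicts a level yield once sugar is plentiful. If yield drops instead, she should measure initial and final pH and leftover sugar, run a matching lactose series, and try another supplier's 2′FL.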